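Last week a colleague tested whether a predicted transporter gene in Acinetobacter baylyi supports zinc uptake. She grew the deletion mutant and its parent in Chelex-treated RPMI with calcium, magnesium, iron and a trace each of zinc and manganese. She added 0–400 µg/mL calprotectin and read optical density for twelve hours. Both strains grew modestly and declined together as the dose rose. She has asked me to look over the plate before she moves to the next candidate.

I would keep this candidate for now. Calprotectin binds manganese as well as zinc, so her medium probably starved both strains of manganese. A working zinc transporter cannot fix that, and the parent loses its advantage.

She should repeat the main dose series with 25 µM final MnCl₂ and no added zinc. Dividing the calprotectin dose in µg/mL by 24 gives its manganese capacity in µM. Her top dose binds about 17 µM, so manganese will stay available while zinc runs short.

Alongside, she should run series with neither metal, 25 µM zinc alone, and both. After inspecting the raw curves, she should divide growth at 10–12 hours by that of the same strain and medium without calprotectin. An uptake mutant should lag with manganese alone and recover with zinc. Rescue alone proves little, since excess zinc also fills calprotectin's manganese site. Confirmation calls for about 10–25 µM TPEN in rich medium, with zinc rescue and complementation.

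Support for this design is narrow and other labs' results are mixed, so she should first pilot doses, timing and manganese tolerance.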